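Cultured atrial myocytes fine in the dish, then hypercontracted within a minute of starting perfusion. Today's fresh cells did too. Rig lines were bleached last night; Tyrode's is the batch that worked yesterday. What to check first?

Check for residual bleach in the lines first. Fresh and cultured cells both failing as flow starts, straight after cleaning, points strongly to the rig, and traces of hypochlorite are enough to cause calcium overload.

1. Compare the solutions away from the rig. Before flushing, collect the first Tyrode's from the chamber inlet and add it to a dish of spare cells. Give another dish Tyrode's straight from the bottle, at the same temperature. If only the line sample kills them, the contamination is in the perfusion path. A low-range chlorine strip is a useful extra check, though a negative result doesn't clear the lines.

2. Flush everything. Run at least 500 mL of deionised water through the system, covering every reservoir and channel, the manifold and the inline heater. Work the stopcocks and valves, since their dead spaces trap bleach. Rinse the chamber, then run Tyrode's for ten minutes. If the outflow is still toxic, replace the tubing, especially any silicone.

3. If both samples are harmless, check temperature and flow. Cleaning can displace the feedback thermistor and make the heater overshoot, so measure the bath independently and try with the heater off. Confirm that flow is smooth, at about 1 to 2 mL/min, and that suction isn't briefly draining the chamber.

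4. If both samples cause contracture, remake the Tyrode's. Yesterday's success makes this unlikely unless something has been added since. Check the calcium addition, and aim for pH 7.4 and roughly 300 mOsm.

Rinse water left in the lines can also kill cells this quickly, so always prime every channel to waste. Before risking more cultured cells, let Tyrode's stand in the lines for ten minutes to reveal any leaching, then perfuse spare fresh cells for another ten. Discard any coverslips already exposed.

If you need recordings today, a new syringe and fresh tubing make a quick gravity feed that bypasses the bleached parts.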